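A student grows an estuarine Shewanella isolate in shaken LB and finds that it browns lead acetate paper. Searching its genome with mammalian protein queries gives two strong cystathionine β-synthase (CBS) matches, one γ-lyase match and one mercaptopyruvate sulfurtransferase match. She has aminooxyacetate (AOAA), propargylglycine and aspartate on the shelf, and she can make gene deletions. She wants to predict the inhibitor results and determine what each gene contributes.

**Question 1. What should she expect AOAA to do?**

It will probably darken the paper. Expecting paler paper assumes that the CBS matches produce sulfide, but such matches are often CysK and CysM. These enzymes combine sulfide with O-acetylserine to make cysteine, and their pyridoxal phosphate cofactor is vulnerable to AOAA. The paper records production minus consumption, so blocking them lets more sulfide escape as long as another enzyme supplies it. Neither LB nor a low dose justifies ignoring this sink.

**Question 2. How should she run the investigation?**

1. Label each match as a likely producer or consumer from its annotated reaction.
2. List the enzymes each inhibitor could affect on both sides, and predict the net change.
3. Compare untreated cultures with cultures given 50 μM AOAA, 7.5 mM propargylglycine for the γ-lyase, or 3 mM aspartate for the sulfurtransferase route.
4. Hang 2% lead acetate strips above them for about 20 hours. Keep controls below saturation, since black paper cannot show an increase.
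5. Quantify with methylene blue, normalize both readouts to cell density, and titrate whichever inhibitors act.
6. Delete and complement the candidates, including suspected consumers. A rise after both inhibition and deletion, with complementation restoring the baseline, points to a sink.
7. Retest minor candidates with 10 mM cysteine in a strain lacking the main producer, whose output could otherwise hide them.

**Question 3. How far could she trust the explanation for a darker strip?**

The evidence comes from one species, and CysK inhibition is inferred from genetics. She should measure the rise herself and treat her cysK mutant with AOAA, expecting little further increase if CysK is the target. A true sulfide-producing CBS, or a dose high enough to inhibit the γ-lyase, could make staining fall. Anaerobic sulfite or thiosulfate respiration uses separate reductases and would need its own tests.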